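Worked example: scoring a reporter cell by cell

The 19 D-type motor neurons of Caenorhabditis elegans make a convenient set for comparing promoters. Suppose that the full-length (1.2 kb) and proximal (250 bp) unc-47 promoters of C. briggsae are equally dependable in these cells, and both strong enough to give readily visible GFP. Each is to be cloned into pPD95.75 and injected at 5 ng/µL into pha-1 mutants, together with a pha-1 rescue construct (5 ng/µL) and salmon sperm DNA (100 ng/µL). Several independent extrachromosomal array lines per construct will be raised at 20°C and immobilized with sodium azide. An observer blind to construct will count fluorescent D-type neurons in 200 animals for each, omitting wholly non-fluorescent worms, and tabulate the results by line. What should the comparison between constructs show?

Your count depends on two things: whether a neuron carries an active array, and whether the promoter works when it does. You have stipulated that the second is equal, so any difference would have to come from the arrays or the scoring.

The main concern is that extrachromosomal arrays are lost at mitosis, differ in copy number and can be silenced. Selection for pha-1 requires rescue in the pharynx and does not guarantee retention in the D-type neurons, so some animals will lack fluorescence in several cells. Omitting wholly dark worms won't remove these mosaics. With one line per construct, this could easily look like a promoter difference. Here, though, it would have to favour one construct across several independent lines. Both arrays consist mostly of the same carrier DNA, which also reduces repeat-driven silencing, and a difference of about a kilobase in a minor component is unlikely to alter segregation. The shorter plasmid supplies somewhat more copies per nanogram, but that matters little when both reporters are readily visible.

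You also need to score a consistent stage. The six DD neurons arise in the embryo, whereas the thirteen VD neurons appear around the end of L1, so very young larvae cannot give a full count. Using L4s or young adults settles that, and nothing in the design makes it favour either promoter.

You should therefore see no consistent difference between constructs. Both should label most of the 19 neurons in a typical animal, with some complete sets and a tail of lower counts from mosaicism. Individual lines may differ noticeably, but the full-length and proximal lines should overlap. Judge the comparison against that line-to-line spread, and read the shared shortfall from 19 as mainly a property of the arrays.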